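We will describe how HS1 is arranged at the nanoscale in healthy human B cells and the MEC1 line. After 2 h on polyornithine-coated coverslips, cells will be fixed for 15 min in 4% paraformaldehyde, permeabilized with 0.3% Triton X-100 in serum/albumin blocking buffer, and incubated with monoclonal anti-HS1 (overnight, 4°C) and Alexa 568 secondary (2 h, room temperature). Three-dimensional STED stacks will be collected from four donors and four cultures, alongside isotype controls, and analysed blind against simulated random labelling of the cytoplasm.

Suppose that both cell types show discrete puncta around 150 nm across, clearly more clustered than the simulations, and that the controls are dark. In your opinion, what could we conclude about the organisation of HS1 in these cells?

The first consideration is whether the staining could create the puncta. Bivalent primary and polyclonal secondary antibodies can patch their targets, and some membrane proteins and lipids stay mobile after brief paraformaldehyde fixation. To build 150 nm clusters from a dispersed population, however, much of the HS1 would have to remain both mobile and inside the cell. HS1 is a lysine-rich cytoplasmic protein that associates with actin, so it should be readily crosslinked to its surroundings. Molecules that escaped fixation would mostly wash out after Triton, and there is no fluid membrane anchor to retain them while allowing them to gather. Antibody-driven clustering is therefore unlikely to explain the pattern.

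A second consideration is that one primary antibody decorated with several secondaries can itself look like a spot. That complex is only roughly 20–30 nm across, but 3D STED blurs it to perhaps 100 nm. This limits what the diameter means, and the simulations should include the same blur and label brightness. Randomly placed labels would not, however, produce a clear excess of clustering over such simulations.

The justified conclusion is that HS1 is non-randomly distributed, with nanoscale concentrations in both healthy B cells and MEC1 cells attached to polyornithine. The dark controls argue against nonspecific antibody sticking. The 150 nm figure is an apparent size that includes the label and optical blur, so the underlying structures may be smaller. The images do not establish molecules per punctum, or whether HS1 self-associates or decorates local actin structures.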